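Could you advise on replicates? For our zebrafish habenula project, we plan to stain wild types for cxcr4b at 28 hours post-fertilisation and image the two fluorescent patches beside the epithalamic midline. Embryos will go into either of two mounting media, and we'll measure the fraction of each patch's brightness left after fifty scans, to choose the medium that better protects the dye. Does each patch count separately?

Before counting anything, I'd ask what a lone marker selects, since it can sweep in things besides its target. Counts of the microbial gene phnJ, for instance, can overstate a pathway, probably through matches to other genes. Your patches will indeed be mainly pineal neurons, which can make a mutant lacking habenular progenitors look normal. Testing progenitor formation takes habenular cxcr4b at about 36 hours and brn3a at 48.

That error, though, needs a conclusion that depends on cell identity. Yours concerns how fast a dye fades, and pineal cells serve perfectly well.

Keep your stage and probe. The two patches share an embryo and a mount, so average them. Split each staining batch between the media, prepare several independent mounts of each, hold the scan settings constant, and compare mount averages.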